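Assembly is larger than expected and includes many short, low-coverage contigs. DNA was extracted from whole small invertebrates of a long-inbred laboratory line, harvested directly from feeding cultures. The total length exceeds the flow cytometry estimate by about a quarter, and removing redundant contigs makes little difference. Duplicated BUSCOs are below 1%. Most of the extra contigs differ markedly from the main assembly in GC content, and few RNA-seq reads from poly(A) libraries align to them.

The extra sequence is most likely contamination from food, gut contents or culture microbes. Distinct GC content and little poly(A) RNA support point to bacteria, while inbreeding, low BUSCO duplication and the failed purge argue against retained haplotypes.

1. Map the reads back and plot GC against coverage in BlobToolKit, adding taxonomy from DIAMOND or BLAST. Include the food organism's genome in the search. Contaminants should form separate clusters.
2. Run NCBI FCS-GX as a second check. Tiara can help classify contigs without database hits.
3. Remove contigs where several lines of evidence agree. Keep those with host-like coverage and spliced genes, and inspect unassigned ones, since host satellites can also have unusual GC and no expression. Set aside the mitochondrion and any symbiont genomes.
4. Discard reads that map confidently to contaminants, keep everything else including unmapped reads, and reassemble.
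5. Confirm that the length approaches the flow cytometry estimate and that BUSCO completeness has not fallen.

Before deleting a long contig with a bacterial hit, check for reads spanning the junction with host sequence, as it could be a real horizontal transfer.

Computational filtering is usually enough. If it is not, re-extract from animals washed several times and held without food in sterile medium for 24 to 48 hours, as tolerated, or from surface-sterilised eggs.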